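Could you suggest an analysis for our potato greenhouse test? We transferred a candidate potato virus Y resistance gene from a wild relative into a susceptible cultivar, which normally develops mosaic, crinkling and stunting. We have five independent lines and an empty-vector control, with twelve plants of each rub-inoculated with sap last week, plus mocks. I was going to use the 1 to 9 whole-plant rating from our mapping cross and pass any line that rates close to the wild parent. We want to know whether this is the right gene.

Give mosaic, crinkling and stunting a score each, and make the empty-vector plants your benchmark. A single gene may lower virus substantially and relieve one symptom while leaving another intact. The remaining symptom would dominate a whole-plant rating, so your pass mark could reject the right gene. The evidence for this comes from one gene and virus in Arabidopsis, and your own scores will have to show whether potato behaves similarly.

1. Revisit the cross. If progeny carrying the locus, particularly any homozygotes, were sicker than the wild parent, expect partial protection. Intermediate heterozygotes point to a dosage effect.

2. Hide the labels and rate each symptom against mocks of the same line: 1 is absent, 2 faint, 3 clear on at least two leaves, 4 widespread and 5 severe throughout. Define equivalent height grades for stunting. Never reduce these to a total or a maximum.

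3. Rate at symptom onset in the controls, once their disease is established, and about two weeks later. Protection visible on one date may be gone by the next.

4. Run a Mann–Whitney test for each line against the control, symptom by symptom, and apply a multiple-testing correction such as Holm's. Twelve plants is reasonable for large effects.

5. Because this virus has an RNA genome, measure it in young leaves by RT-qPCR, normalized to a stable host transcript. Fold reduction equals control load divided by line load. Note which symptoms fall with it.

6. Repeat the test, declaring the informative symptom in advance. Accept the gene if independent lines again have less virus and at least one milder symptom, and describe any unchanged symptoms as incomplete protection. Healthier plants with the same load suggest tolerance.

Sap inoculation already avoids any concern about blocked Agrobacterium delivery. If nothing responds, verify the splice isoform and look for the protein before abandoning the gene, since abundant transcript does not guarantee protein.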